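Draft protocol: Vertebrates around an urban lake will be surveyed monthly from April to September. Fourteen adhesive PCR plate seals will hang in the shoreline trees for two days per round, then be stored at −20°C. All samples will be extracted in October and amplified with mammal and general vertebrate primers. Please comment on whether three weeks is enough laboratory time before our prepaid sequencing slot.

Comments: Decay during the wait is the usual objection, but frozen storage answers it.

The timetable commits a whole season to a trapping material before any of it meets the assay. Surfaces that retain debris well may disrupt downstream reactions, and this stays invisible during fieldwork.

Plate seals give multiple off-target bands, possibly because of their adhesive. Other kits, different lysis times and inhibitor clean-up do not resolve them. October would go on troubleshooting, with no chance to resample spring. Three weeks is plausible only with these changes:

1. Substitute dry sterile cotton gauze, 7.5 cm square, on decontaminated steel rings.
2. Extract it whole with DNeasy Blood & Tissue, lysing for an hour without beads. Cotton's apparent twofold lead in taxa over paraffin gauze depends on this kit.
3. Amplify a few April samples immediately with both primer pairs, starting at 40 cycles.
4. Commit samples to the slot only once a gel shows clean bands of the expected size.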